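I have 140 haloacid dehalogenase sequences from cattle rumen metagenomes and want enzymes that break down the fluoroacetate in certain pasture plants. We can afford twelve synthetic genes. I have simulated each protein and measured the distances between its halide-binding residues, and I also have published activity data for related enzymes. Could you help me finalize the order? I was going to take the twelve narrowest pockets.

Choose by whole sequence instead. Neither pocket width nor phylogeny reliably identifies defluorinators, because specificity depends partly on residues outside the active site, notably the C-terminus. Align your candidates with assayed positives and negatives, keeping both ends. Remove invariant columns, one-hot encode the rest, and train a random forest on the assayed enzymes. Test it on withheld sequence clusters against simply copying the nearest homolog's label. Order mostly varied candidates scoring above about 0.8, plus a few lower scorers. If both predictors fail, choose for diversity. Validation is thin, so measure fluoride release from all twelve.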